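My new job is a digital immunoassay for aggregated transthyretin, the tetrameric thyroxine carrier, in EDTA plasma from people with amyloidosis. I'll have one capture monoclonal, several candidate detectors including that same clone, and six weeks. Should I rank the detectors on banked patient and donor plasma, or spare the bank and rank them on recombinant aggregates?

The healthy protein here already contains several identical chains. Wherever that is so, demanding two copies of one site may fail to distinguish a clump from the working molecule. A trial on pure clumps can't reveal this, because the competing form has been left out.

My capture clone might therefore win as detector on recombinant material, then light up ordinary tetramers in every donor and hide any difference due to disease. Same-antibody detection gives high controls for plasma p53, probably for this reason, and a detector for an unfolding-exposed site does far better. For transthyretin, that is only a hypothesis.

I'll use the bank to test it. I'll capture through a site accessible in all conformations, and compare the same clone with a detector for a normally buried site, on at least ten cases and ten identically collected controls. Recombinant aggregates will serve only as positive controls. The winner must separate the groups and leave donors near the blank, however modest its signal.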